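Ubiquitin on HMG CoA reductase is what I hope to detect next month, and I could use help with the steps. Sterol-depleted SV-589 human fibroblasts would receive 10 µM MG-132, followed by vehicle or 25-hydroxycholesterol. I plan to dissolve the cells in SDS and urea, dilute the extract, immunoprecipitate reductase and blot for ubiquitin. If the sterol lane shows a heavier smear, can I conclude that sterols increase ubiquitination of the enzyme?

A ubiquitin smear arises when copies of a protein carry different numbers of covalently attached ubiquitins and so migrate at many sizes. The proteasome normally destroys these forms quickly. MG-132 blocks that destruction and lets them build up enough to be seen.

The drug does cause trouble in a neighboring experiment. In sterol-treated SV-589 cells, it reduces how much of the partner protein UBIAD1 accompanies reductase through a gentle immunoprecipitation, even though more reductase survives. Your SDS and urea, however, deliberately strip partners away. You are measuring a modification of reductase itself, so your answer does not depend on partner recovery. Accumulating ubiquitinated reductase is a proper use of MG-132.

1. Grow matched dishes for 16 hours with 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Add 10 µM MG-132 to every dish, and wait 1 hour.
3. With the drug still present, add vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C.
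4. Lyse in your denaturing buffer with protease inhibitors and fresh N-ethylmaleimide, which inhibits enzymes that remove ubiquitin. Avoid boiling, since this membrane protein tends to aggregate.
5. Shear the DNA, dilute the denaturants to levels your antibody tolerates, and spin out debris.
6. Immunoprecipitate from equal amounts of extract, with a control IgG alongside.
7. Wash, elute, and blot for both ubiquitin and reductase, keeping the exposures below saturation.
8. Compare the smear above the reductase band between treatments, allowing for the reductase recovered, and repeat with independent cultures.

A reproducibly heavier smear for a comparable amount of reductase supports your conclusion that sterols increase its ubiquitination. Go ahead with MG-132 in both the vehicle and sterol dishes.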